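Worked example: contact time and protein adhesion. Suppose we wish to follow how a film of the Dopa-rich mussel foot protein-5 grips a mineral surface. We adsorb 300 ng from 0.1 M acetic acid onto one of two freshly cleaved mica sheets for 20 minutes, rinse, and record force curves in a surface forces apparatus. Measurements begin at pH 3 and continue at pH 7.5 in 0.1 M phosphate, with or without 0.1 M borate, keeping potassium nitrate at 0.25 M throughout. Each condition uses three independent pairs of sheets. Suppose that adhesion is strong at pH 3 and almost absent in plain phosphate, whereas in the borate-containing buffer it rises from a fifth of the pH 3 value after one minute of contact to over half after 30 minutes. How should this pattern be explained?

Let's start with what we have on the mica. At roughly 9 kDa and twenty Dopa residues per chain, 300 ng gives us about 30 pmol of protein and under 1 nmol of Dopa. A nominal 100 µl of buffer holds about 25 nmol of oxygen and 10 µmol of borate. There is ample oxygen to oxidise the film at pH 7.5, and ample borate to cap it.

Could the protection run out during the experiment? With a rough apparent binding constant of a few hundred per molar, 0.1 M borate keeps well over 90% of the catechols complexed. That should slow oxidation tenfold or more, stretching a lifetime of tens of minutes into hours. Very long sessions would lose some adhesion, but we are seeing a gain.

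Could the gain instead reflect oxidative cross-linking? Plain phosphate should produce more quinone, yet it barely adheres, so this is unlikely to dominate. Potassium competition for mica sites also cannot readily explain the difference, since both neutral buffers carry the same high salt.

We should be more careful about what sets the pace. Borate exchange in solution takes roughly seconds or less, and free diffusion out of a contact 10 µm in radius takes about 0.1 seconds. Confinement could slow both considerably, while adsorbed chains can take many minutes to rearrange. Our 30 minutes therefore need not be a borate dissociation time.

We can best explain the pattern as reversible protection. At pH 3, Dopa stays reduced and hydrogen-bonds to mica. In phosphate at pH 7.5, it oxidises and loses its grip. Borate preserves Dopa but masks its hydroxyls, so brief contact is weak. With longer contact, catechols shed borate and are captured by the opposing surface as the chains settle, building up bridges. Matching contact times at pH 3 would show how much of the rise is ordinary chain relaxation.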